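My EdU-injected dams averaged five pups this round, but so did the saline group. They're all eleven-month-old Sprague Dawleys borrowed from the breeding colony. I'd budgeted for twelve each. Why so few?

Their age is by far the likeliest reason. Twelve pups is realistic for young Sprague Dawleys, but by eleven months, poorer egg quality and more embryo loss make five unsurprising. The matching saline litters argue against EdU toxicity.

For the next round, use females around three months old with proven males, or order young timed-pregnant dams, and budget ten pups each plus a spare dam or two. If you must use these older rats, allow about two and a half times as many litters, expect more failed matings, and balance maternal age across groups.

Should young dams also have small litters, compare with uninjected colony records and count uterine implantation scars at euthanasia. Few scars suggest a fertility problem, while many more scars than pups point to resorption or cannibalism.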